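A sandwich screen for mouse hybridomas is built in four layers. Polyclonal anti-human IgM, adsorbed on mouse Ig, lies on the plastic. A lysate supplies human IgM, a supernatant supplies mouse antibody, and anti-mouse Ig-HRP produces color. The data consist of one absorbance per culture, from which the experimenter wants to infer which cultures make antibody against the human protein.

Color reflects all retained mouse antibody, so approximately:

Signal = background + antigen-bound IgG + antigen-bound IgM + coat-bound mouse IgM.

The last term can survive adsorption, because an IgG-rich adsorbent removes few anti-μ antibodies. It requires no antigen recognition, so a large total cannot prove specificity. Irrelevant mouse IgM without lysate reveals whether your lot produces it.

A parallel plate detected with protein G-HRP drops both IgM terms, including genuine binders. However, it adds a term for the coat's own Fc. Coating with F(ab')2 removes that, leaving:

Signal = background + antigen-bound IgG.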